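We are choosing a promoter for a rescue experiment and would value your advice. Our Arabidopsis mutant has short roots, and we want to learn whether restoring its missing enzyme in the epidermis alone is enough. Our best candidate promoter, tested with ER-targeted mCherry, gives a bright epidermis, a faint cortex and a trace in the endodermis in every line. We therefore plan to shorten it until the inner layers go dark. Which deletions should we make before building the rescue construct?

Hold off on deletions, because your promoter may already be specific. ER-mCherry constructs can produce some untargeted protein that moves inward through plasmodesmata, in every line alike. A deletion that merely weakened the promoter would hide this halo and look like improved specificity.

1. Collect thin, high-magnification confocal sections through cortical and endodermal nuclei, exposing for those layers.
2. Compare each with the epidermis. A network surrounding a dark nucleus supports local expression, allowing for inherited protein. Filled nuclei and cytoplasm, fading inward, suggest imported mCherry, though they cannot exclude weak expression. Haze ignoring cell borders suggests spillover.
3. Since no validated intensity cutoff exists, confirm the boundary with ER-targeted CFP from the intact promoter at comparable sensitivity, or by RNA in situ hybridization.

If expression proves epidermal, keep the promoter. Pursue deletions or another promoter only if the inner layers really express it.

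Your enzyme could move too. Consider confining it with a triple mCherry or double GFP tag, and verify that the fusion stays in the epidermis and remains active.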